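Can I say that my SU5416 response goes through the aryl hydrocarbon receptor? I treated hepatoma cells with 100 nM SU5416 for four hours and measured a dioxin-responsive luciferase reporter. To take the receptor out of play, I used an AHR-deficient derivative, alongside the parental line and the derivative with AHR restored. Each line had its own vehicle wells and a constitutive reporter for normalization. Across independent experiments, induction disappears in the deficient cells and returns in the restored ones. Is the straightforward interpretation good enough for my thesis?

Yes. Loss of the response followed by rescue is good evidence that it requires AHR.

Dependence tests with SU5416 go wrong when they rely on the antagonist CH223191. In short hepatoma reporter assays, 100 nM SU5416 with 10 µM CH223191 tends to read close to SU5416 alone. A hundredfold excess sounds decisive, but it ignores both the antagonist's ligand selectivity and the high potency of SU5416, so a real agonist can appear receptor-independent. Anyone using that antagonist has to calibrate it against each agonist. You removed the receptor genetically, so your conclusion does not depend on one ligand blocking another.

You can finish the analysis in the ordinary way.

1. Divide the responsive reporter signal by the constitutive signal in each well. This allows for differences in cell number and transfection.

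2. Average the technical wells within each experiment, and treat the independent experiments as your replicates.

3. Calculate induction for each line as SU5416 minus that line's own vehicle. Losing AHR can change the baseline, so a shared vehicle value could mislead you.

4. Divide the induction in the deficient and restored lines by the parental induction, and report both ratios with confidence intervals. The restored line matters most, because it argues against an unrelated defect in the derivative.

5. State that the reporter response to 100 nM SU5416 at four hours requires AHR in these cells. Keep the time in the claim, since this response can fade by 24 hours.

You do not need an antagonist experiment to support that sentence. If an examiner asks for one, be aware that the evidence for SU5416 resistance is narrow and other labs' results are mixed. Check it in your own cells by titrating CH223191 against SU5416, with 1 nM TCDD in parallel to show that blockade works. Weak inhibition of SU5416 would not overturn your rescue result.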